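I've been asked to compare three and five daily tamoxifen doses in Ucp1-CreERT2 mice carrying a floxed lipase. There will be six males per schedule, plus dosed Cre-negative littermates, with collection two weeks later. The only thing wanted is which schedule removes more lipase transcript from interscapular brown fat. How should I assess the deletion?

I'm relying on one promoter to pick out one cell type, and supposedly exclusive tags often turn up elsewhere. The white-cell marker CD45 appears on some circulating tumour cells, probably delivered by vesicles, so they get discarded as leukocytes.

This driver has its own exception. It can recombine in a few choroid plexus cells despite unchanged hypothalamic and striatal mRNA. A specificity claim should name that site and rest on a reporter survey.

But extra sites mislead only if their contribution gets assigned to brown fat. I'm measuring transcript in the dissected depot itself, and recombination in the brain cannot change which schedule leaves less there. I'll run ordinary qPCR across the deleted exon, normalise to stable reference genes, and compare each schedule with its controls.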